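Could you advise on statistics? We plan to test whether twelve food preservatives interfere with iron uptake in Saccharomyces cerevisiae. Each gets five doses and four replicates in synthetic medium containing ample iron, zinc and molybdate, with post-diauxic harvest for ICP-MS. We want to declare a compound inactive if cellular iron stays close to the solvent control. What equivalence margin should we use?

Before choosing a margin, consider that your endpoint is a variable the organism actively stabilizes. Showing that such a variable stayed put says little about whether its supply was attacked. Here even complete loss of high-affinity uptake can leave iron statistically unchanged, so a real inhibitor might be declared inactive.

Genetic uptake defects can instead raise molybdenum alone, by a mechanism nobody has established. The evidence is limited, iron or copper falls in some settings, and chemical inhibition needs its own validation.

Collect a full elemental profile, and include FET3 and CTR1 deletions and iron-limited wild type. Confirm that their Mo rises, then set margins tight enough that these controls fail. Flag any compound that increases Mo or decreases Fe or Cu. Interpret increased Mo first as possible iron deprivation, perhaps through restricted copper, and next as mitochondrial injury, especially with low K and Mn. Follow up with iron-regulon induction and rescue by each metal. Since many iron defects leave Mo unchanged too, require normal growth under iron chelation before writing "inactive".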